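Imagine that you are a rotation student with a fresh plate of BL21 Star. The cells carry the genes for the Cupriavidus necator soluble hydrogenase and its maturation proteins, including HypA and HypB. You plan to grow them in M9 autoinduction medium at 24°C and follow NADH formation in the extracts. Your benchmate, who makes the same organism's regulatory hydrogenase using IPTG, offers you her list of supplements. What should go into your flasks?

Her enzyme can gain activity up to 100 µM nickel, even with a permease. Yours should need only 1 µM, permease or not, and 25–100 µM buys nothing or lowers activity. We do not know why, and findings vary among labs, so check for yourself. Grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM, measure growth and specific activity, and take the lowest dose giving peak activity. And remember that for your enzyme, extra nickel only partly covers for missing HypA and HypB, and cannot supply a permease's benefit.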